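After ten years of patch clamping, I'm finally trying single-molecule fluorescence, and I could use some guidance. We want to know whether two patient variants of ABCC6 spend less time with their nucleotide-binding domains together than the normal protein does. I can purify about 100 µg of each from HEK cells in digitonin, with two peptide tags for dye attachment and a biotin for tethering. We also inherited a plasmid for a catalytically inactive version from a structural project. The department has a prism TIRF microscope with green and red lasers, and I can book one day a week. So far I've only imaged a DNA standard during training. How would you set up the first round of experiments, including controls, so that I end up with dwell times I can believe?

I'd spend the first month establishing what open and closed look like in wild type and the inactive mutant, and add the variants afterward. Sequence that plasmid first, since it needs matching tags and should be the catalytic glutamate-to-glutamine mutant, which usually favors closure with ATP. A Walker A mutant may never close.

1. Check the labeled protein. Attach Cy3 and Cy5, or preferably the more stable LD555 and LD655, then run gel filtration and compare ATPase activity before and after labeling. Freeze single-use aliquots, as imaging takes only nanograms.

2. Tether 50 to 200 pM protein on PEG/biotin-PEG slides with streptavidin. A lane without streptavidin should be nearly empty. Keep about 0.06% digitonin throughout, and image in 50 mM HEPES, 150 mM salt, 2 mM Trolox and fresh PCA/PCD oxygen scavenger.

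3. Record apo protein as your open reference, then wild type with 3 mM MgATP. Try two closed references with the same ATP: the mutant, and wild type plus 1 mM vanadate. The domains can separate without hydrolysis, so the mutant may reopen as quickly as wild type, and vanadate leaves some transporters mostly open. Measure closed fraction and dwell time for both to see which suits ABCC6. If open and closed differ by less than about 0.15 in FRET, consider moving a tag.

4. Start at 100 ms frames, then try 25 ms for missed events and 300 ms at lower power for long ones. Aim for dyes lasting five to ten times the mean dwell, and check the acceptor with red light at the end, because bleaching can mimic opening. Measure bleaching from irreversible signal loss only, since even your closed references may reopen.

5. Compare each variant with wild type on the same day at the same temperature, collecting a few hundred molecules per condition on three days, ideally from two preparations.

Fix your selection rules beforehand, including single-step bleaching, and fit everything with the same hidden Markov model in SPARTAN or ebFRET. Account for dwells cut short by bleaching, and report open times and the static fraction too, since a variant may simply close less often. You can believe dwell times that survive halving the laser power, respond to ATP concentration and reproduce the histogram populations.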